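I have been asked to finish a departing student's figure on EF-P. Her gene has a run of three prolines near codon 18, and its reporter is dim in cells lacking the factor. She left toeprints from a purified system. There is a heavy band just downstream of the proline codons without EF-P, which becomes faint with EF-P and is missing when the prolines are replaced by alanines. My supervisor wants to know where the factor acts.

A rushed figure would label the band's own position as the stall site, putting the ribosome about five codons too far along. Reverse transcriptase stops at the front of the ribosome, so I have to count back.

Is there any deeper reason to distrust the comparison? I know that with EttA and early acidic residues, a site can be invisible without the factor, probably because the ribosomes fall off. That is when an ATPase-deficient trapping mutant earns its place. Here, though, the lane without factor has a heavy band. These ribosomes remain on the message, and I can read the gel in the usual way. EF-P has no ATPase to disable in any case.

First, I will look at the ribosome-free control, or run one if she did not, to exclude a stop caused by the RNA itself. Next, I will identify the initiation band on each template from a retapamulin or thiostrepton reaction. That also tells me that the alanine version still loads ribosomes.

Then I will read the heavy band against the sequencing ladder and move about 15–16 nucleotides upstream to assign the P-site codon. Its absence from the alanine template under the same treatment makes it specific to the motif.

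After that, I will compare the band as a fraction of total lane signal with and without EF-P, so that uneven loading cannot pass for relief. Finally, I will check single proline substitutions in the reporter before naming any one residue as the cause, since the ribosome's position does not settle that.

Provided the routine controls hold, the legend will say that ribosomes stall stably at the proline run and that EF-P relieves the stall. I need no additional protein to support that statement.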